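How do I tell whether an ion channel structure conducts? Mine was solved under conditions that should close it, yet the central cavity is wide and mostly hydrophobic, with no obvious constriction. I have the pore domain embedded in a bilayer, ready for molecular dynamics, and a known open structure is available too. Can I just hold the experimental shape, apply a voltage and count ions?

Holding that shape can make a closed channel look open. Hydrophobic cavities can shut by losing water, which may need small inward helix movements that side-chain freedom cannot supply. Restrain the backbone for only about 50 ns while the cavity fills. Then drop all protein position restraints and run at least 200 ns without voltage, until water counts and helix distances settle. Count ions afterward in unrestrained replicas, treating the open structure identically. Your relaxed pore is non-conducting if both hydration and current lie well below that control, even if some water remains.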